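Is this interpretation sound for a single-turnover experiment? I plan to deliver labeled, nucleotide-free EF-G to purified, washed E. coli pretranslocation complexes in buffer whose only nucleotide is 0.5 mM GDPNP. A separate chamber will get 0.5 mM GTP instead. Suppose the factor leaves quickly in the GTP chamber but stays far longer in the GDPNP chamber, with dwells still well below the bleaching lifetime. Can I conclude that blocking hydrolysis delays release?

Yes. Long EF-G dwells need extra care when GDPNP and GTP share a solution, because their duration then depends on the ratio, probably through exchange of bound analog for GTP. Your analog chamber contains no GTP and you are watching a single turnover, so rescue by GTP cannot occur. A series of mixtures would add nothing to this conclusion.

Fit the dwells from each chamber as usual, censor events cut off by the end of the movie, and state the nucleotide concentration with each lifetime. Conclude that GDPNP delays release by blocking hydrolysis.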